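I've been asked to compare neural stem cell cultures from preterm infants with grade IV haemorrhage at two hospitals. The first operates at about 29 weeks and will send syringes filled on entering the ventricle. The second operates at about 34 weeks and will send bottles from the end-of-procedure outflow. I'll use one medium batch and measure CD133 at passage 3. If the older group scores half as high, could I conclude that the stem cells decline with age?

My groups differ in where their samples fall in a washing sequence. When a space is emptied and rinsed, whatever had collected there is likely to come out early. Early and late samples can therefore differ even when the donors are alike.

The syringes hold undiluted cerebrospinal fluid, while the bottles hold lavage. The evidence is limited, but within the same infants these give roughly 60% and 25% CD133-positive cultures, perhaps because shed germinal zone cells leave with the first draw. Collection alone could thus produce the entire drop that I would be blaming on age. A shared medium won't rescue me, since the gap survives expansion.

I couldn't draw that conclusion, then. I need both hospitals to supply the first bloody fluid, taken into a 50 mL syringe with minimal suction before any Ringer's enters. I'll ask for that timing to be confirmed on each label, spin each syringe alone at 370 × g for 10 minutes, and compare only those cultures at passage 3. If an infant has no first draw, I won't substitute lavage or include that infant in the age comparison.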